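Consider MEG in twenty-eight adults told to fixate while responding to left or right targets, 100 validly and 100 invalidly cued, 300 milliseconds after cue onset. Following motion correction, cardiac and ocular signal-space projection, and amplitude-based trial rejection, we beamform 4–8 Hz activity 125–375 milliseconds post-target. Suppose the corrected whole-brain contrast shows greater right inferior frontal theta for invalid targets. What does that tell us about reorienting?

Let's ask what survives when we subtract valid from invalid trials. Both contain a cue, a lateral target and a response, so with target sides balanced, most sensory and motor activity is shared. The intended difference is that attention must leave the cued location on invalid trials.

The eyes might differ too, though. People told to fixate still make small saccades, and an invalid target could provoke more of them within our window. A rotating eye produces a field step with some theta power, so we cannot assume that this cancels, or that amplitude rejection catches it. How much would have to get through? The residue would need to survive ocular projection, differ consistently across participants, and be mapped to cortex several centimetres from the eye. Projection may remove blinks better than horizontal movements, but the beamformer further suppresses sources outside the location being estimated. Moreover, both eyes move together and targets appear on both sides, so leakage should usually be strongest around the orbits and adjacent orbitofrontal or anterior temporal regions, often bilaterally. Our whole-brain map would expose that pattern. A distinct right inferior frontal peak is more readily explained by cortex, where we expect the ventral attention network to respond.

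We should also ask whether attention went to the cue at all, since it is correct only half the time. An uninformative cue can still draw attention automatically, and slower responses on invalid trials would confirm that it did. This limits claims about violated expectations but leaves the reorienting comparison intact.

So we can reasonably read the result as greater right inferior frontal theta engagement when attention is redirected to an uncued target, roughly 125–375 milliseconds after it appears. We would confirm the reaction-time cost and that the cluster is not the edge of an orbital maximum. The result associates this region with reorienting, without showing that it is necessary for it.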